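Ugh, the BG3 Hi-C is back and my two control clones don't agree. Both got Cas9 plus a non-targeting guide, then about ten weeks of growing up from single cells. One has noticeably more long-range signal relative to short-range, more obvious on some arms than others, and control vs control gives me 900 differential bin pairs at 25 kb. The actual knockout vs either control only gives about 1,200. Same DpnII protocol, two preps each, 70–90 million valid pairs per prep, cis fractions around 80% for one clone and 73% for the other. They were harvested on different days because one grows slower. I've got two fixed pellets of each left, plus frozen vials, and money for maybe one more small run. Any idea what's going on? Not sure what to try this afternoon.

My best bet is real clonal variation, particularly in copy number. Ten weeks from single cells can fix different karyotypes, which fits the arm-specific effects and slower growth. Cell cycle or density at harvest comes next. Ligation background may contribute, given 73% versus 80% cis, but should affect arms more evenly.

This afternoon, sum raw coverage in 100 kb bins and plot log ratios between clones, including the knockout. Steps or whole-arm shifts indicate copy number changes, which balancing hides. Look for rearrangements as sharp off-diagonal blocks, too. Then compare per-arm decay curves and differential calls between preps of each clone. If preps disagree, suspect library quality. If they agree, it's the clone or harvest.

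Rerun the comparison at matched depth with distance-dependent normalisation per arm, as in multiHiCcompare, masking altered regions. Keep only changes in the same direction against both controls, and treat those as provisional, since 1,200 is close to your background of 900.

Save the pellets, which would repeat the same harvest differences. Thaw vials for DNA content flow cytometry, which catches cell cycle and whole-genome ploidy shifts. I'd spend the last run on independent knockout clones or a rescue, fixed alongside controls at matched density. If neither is available, use RNAi in parental BG3 cells to avoid cloning altogether.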